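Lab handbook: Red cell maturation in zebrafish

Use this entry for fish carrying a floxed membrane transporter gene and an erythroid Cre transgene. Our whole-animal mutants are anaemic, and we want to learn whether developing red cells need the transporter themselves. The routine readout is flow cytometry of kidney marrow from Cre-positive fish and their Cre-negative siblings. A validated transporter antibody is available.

1. Establish when the protein disappears, since it can long outlast Cre onset. At each maturation stage, calculate (Cre-positive fluorescence − background) / (sibling fluorescence − background).
2. Genotype sorted cells from those stages. This helps separate delayed or incomplete excision from protein persisting after excision.
3. Predict the mutant's anaemia only if most cells lose the transporter before needing it, because cells that retain it may mature normally.
4. Report normal counts alongside residual protein. They show that this much depletion is tolerated, while leaving open whether red cells require the gene.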